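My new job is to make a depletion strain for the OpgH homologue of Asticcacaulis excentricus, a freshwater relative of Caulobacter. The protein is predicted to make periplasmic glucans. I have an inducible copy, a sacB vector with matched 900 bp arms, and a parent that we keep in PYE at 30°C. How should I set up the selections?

I will be altering an envelope defence and then putting the cells through several rounds of stress. A mutant like that may die during construction under conditions in which it could later thrive.

Caulobacter OpgH depletion strains grow normally in PYE with inducer, yet construction can fail there and succeed in M2G, probably because PYE has low osmolarity. For my organism this is only a suspicion, but if it holds, I could get no deletions and wrongly blame my promoter.

I will first check that the parent grows in M2G, supplemented if necessary. Then I will run the construction in both media side by side, with inducer at every step, and screen about 24 resolved colonies from each. If the medium matters in the same way, deletions should turn up mainly in M2G. If neither yields any, I will revisit medium and complementation before screening more.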